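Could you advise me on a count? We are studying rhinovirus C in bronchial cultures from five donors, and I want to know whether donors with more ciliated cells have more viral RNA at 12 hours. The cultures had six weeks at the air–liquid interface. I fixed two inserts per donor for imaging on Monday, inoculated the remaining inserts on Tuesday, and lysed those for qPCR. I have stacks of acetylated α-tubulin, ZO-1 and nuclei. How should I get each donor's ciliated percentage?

Most people would start by counting cells with an apical tubulin tuft, and that is the right choice here.

Tufts can mislead when the imaged cells have been infected. Within 12 hours, rhinovirus C can disperse apical tubulin in cells that remain FOXJ1-positive, so identity then has to come from FOXJ1. Reports of that effect vary between labs, and you should check it against mocks if you ever image infected inserts. Your imaging inserts, however, were mature and were fixed the day before inoculation. The virus cannot have altered their cilia.

Choose several fields per insert at preset positions, without knowing the qPCR values. Outline the cells with ZO-1, and apply one tuft threshold to all donors. Look through the apical slices so that an uneven surface does not hide any cilia. Divide tufted cells by all outlined cells, then average the two inserts for each donor.

Plot that percentage against viral RNA, with one point per donor. Five donors will only suggest a trend, but your existing stains are sufficient.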